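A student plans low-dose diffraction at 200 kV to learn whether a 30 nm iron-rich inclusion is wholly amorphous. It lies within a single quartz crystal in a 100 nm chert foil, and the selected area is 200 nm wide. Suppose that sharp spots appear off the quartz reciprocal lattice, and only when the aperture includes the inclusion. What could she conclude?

The target and its host overlap along the beam, so electrons may diffract in both and produce spots characteristic of neither. That matters when spacings are used to name a mineral. To identify greenalite, she would let the beam amorphize the more sensitive quartz, then seek the 7.2 Å and roughly 23 Å periods.

Her question, however, is only whether crystalline material is present. Repeated diffraction within one quartz crystal stays on its own reciprocal lattice. Spots elsewhere need a second crystal, whether they arise directly or by double diffraction. She can use the low-dose pattern as it stands, and conclude that the inclusion is at least partly crystalline.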